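Flat calcium traces from a mouse kidney's collecting ducts might suggest that their cells do not respond. But when dye is injected under the kidney's outer covering, those ducts scarcely take up any, probably because it cannot get to them. Brightly labelled neighbouring tubules give false reassurance.

Pale leaf hairs invite a similar mistake. Toluidine Blue colours pectin quickly in vortexed hairs but slowly in gently stirred ones, probably because damage lets it in. Success on easily entered material guarantees nothing about the rest.

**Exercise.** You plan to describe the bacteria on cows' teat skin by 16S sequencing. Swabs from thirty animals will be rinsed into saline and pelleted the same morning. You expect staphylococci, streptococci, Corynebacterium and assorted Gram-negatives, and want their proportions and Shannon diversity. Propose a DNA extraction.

**Solution.** One treatment must get through several different coverings, and whatever is best protected will appear depleted. Easily broken bacteria resemble the bright tubules and vortexed hairs, while sturdy ones resemble the unlabelled material.

In raw milk, vigorous beating alone can give proportionally less Staphylococcus and Streptococcus, and lower diversity, than beating after enzymes, with no warning from yield. Surviving walls are probably responsible. Laboratories report mixed results even for milk, so an undercount from swabs is only a suspicion.

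To test it, divide pooled rinse into replicates. Give half of them lysozyme plus 100 U mutanolysin for 30 minutes at 37 °C, then proteinase K for 30 minutes at 55 °C. Beat and column-purify them all, omitting enzymes thereafter only if profiles agree within replicate variation. As extra force may not add accuracy, compare gentle and hard beating on a whole-cell mock of the four expected groups, choosing the setting that best reproduces its known makeup.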